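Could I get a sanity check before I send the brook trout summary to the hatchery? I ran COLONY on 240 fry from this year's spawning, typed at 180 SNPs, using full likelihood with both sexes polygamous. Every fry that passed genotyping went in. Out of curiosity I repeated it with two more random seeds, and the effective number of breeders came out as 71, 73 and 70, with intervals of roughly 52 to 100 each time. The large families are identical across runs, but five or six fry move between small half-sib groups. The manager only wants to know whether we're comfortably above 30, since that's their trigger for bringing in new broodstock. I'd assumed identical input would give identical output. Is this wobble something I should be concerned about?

No, that wobble is normal, and you can send the summary. COLONY uses a random search, so different seeds can settle on slightly different, almost equally likely pedigrees. Small half-sib groups have the weakest support, which is why those few fry move. Identical large families and estimates within three of each other indicate good convergence.

Report the run with the highest likelihood, and keep its seed and software version on file so it can be reproduced. For the manager, you could write: "The effective number of breeders this year was about 71 (interval roughly 52 to 100), consistent across three runs. Even the lower limit is comfortably above the trigger of 30."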